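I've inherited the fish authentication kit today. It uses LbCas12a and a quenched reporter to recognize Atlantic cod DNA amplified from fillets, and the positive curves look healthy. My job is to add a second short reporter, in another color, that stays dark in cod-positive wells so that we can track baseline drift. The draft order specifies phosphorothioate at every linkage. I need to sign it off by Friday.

This strand has to survive beside activated LbCas12a, and full phosphorothioate won't ensure that. Neither will full 2′-O-methyl. Both still get cut, so real cod would brighten my reference and I'd mistake it for drift. I'll change the order to locked nucleic acid at every nucleotide, since leaving DNA gaps would only delay or relocate the cuts. Reports from different labs conflict, so I'll run it with and without cod target beyond our read time. I want matching traces and an intact gel band while the ordinary reporter climbs.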